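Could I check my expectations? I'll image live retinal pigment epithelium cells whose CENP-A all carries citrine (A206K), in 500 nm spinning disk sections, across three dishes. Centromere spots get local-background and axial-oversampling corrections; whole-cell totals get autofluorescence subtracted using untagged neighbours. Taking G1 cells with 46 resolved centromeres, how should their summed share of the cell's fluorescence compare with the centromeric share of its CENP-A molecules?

I am really asking whether a CENP-A molecule yields the same detected signal at a centromere as elsewhere in the cell. Because all of it carries citrine, there is no untagged pool competing for incorporation, so only differences in brightness or counting could separate the two shares.

My first thought is maturation. Centromeric CENP-A is long-lived, so a younger pool elsewhere could contain more dark citrine and inflate the centromeric share. However, citrine matures in roughly tens of minutes to an hour, whereas CENP-A is made mainly in G2, hours before these G1 measurements. Even if a tenth of the non-centromeric pool were dark, an illustrative true share of 20% would read as only about 22%. A serious distortion would need much of that pool to be newly made, which seems unlikely.

Next I wonder whether packing dims the centromeric tags. A206K suppresses dimerisation, and energy transfer between identical fluorophores mainly changes polarisation, with little effect on total emission. Citrine does respond to pH, but the nucleus and cytosol of a live cell have nearly the same pH. I see no reason for an appreciable brightness difference.

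Finally, I consider the bookkeeping. A spot appears in several 500 nm sections, and the diffuse signal is faint enough for autofluorescence to matter. The planned corrections address both, provided that spots and whole-cell totals end up on the same axial scale. Variation in autofluorescence between neighbours should mostly add scatter, and resolving all 46 centromeres avoids missing spots.

I therefore expect the summed centromeric share of fluorescence to approximately equal the centromeric share of CENP-A molecules, with no further conversion factor. Dividing by 46 gives the average share per centromere. That sum could well be a minority of the total, because a dim pool spread through the nucleus can outweigh a few dozen bright spots.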